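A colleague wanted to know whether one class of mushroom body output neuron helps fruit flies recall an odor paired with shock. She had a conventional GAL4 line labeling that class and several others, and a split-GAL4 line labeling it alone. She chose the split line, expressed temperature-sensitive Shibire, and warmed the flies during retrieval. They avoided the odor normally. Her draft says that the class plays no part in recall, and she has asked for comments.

Behavior can stay normal when a contributing neuron is blocked, because other neurons may cover for it. A very selective driver leaves all those partners working, so this result cannot support the draft's claim.

I would bring back the conventional GAL4 line and map its expression. Test it at both temperatures alongside parental controls, and confirm that warmed flies still smell and walk normally. If recall fails, keep that line and spare only the candidate class by expressing GAL80 there through an independent driver, such as a LexA line. Compare these flies with siblings lacking GAL80. If recall returns while the other cells remain blocked, the candidate contributes. Use a reporter to verify that GAL80 removes expression from that class only, since sparing a neighbor could also restore memory.

Recovery would place the class in the recall circuit without identifying its partners. It would not prove redundancy, because the split line might simply make less Shibire. This reasoning comes from worm odor learning, so these crosses must establish whether it applies here.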